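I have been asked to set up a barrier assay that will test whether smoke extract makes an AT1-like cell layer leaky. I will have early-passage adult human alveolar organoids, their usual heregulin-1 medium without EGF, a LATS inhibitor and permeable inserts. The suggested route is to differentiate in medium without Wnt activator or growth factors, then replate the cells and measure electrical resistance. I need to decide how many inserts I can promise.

Resistance will mean little unless I seed enough living cells to cover each insert. The suggested route gives small, vacuolated organoids, and a sparse layer would look leaky before any smoke reached it.

I don't need withdrawal to get AGER. I will expand for 10 days and add the inhibitor to complete medium for 7, feeding every 2–4 days, so that growth continues. The harvest will be mixed and mostly transitional.

I can't assume an easier digestion, since the inhibitor or the AT1-like state may be what makes the organoids stubborn. I will allow up to 30 minutes, pipetting and checking every 4, and quench when most cells are single. Then I will record viability and live AGER-positive cells per dome, using an intact stained dome to check for depletion.

Treated cells flatten at air–liquid interface on collagen I or invasin, with the inhibitor kept in. Flatness alone doesn't establish a barrier, so I will check baseline resistance too. I will run one pilot and promise only as many inserts as its live yield supports.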